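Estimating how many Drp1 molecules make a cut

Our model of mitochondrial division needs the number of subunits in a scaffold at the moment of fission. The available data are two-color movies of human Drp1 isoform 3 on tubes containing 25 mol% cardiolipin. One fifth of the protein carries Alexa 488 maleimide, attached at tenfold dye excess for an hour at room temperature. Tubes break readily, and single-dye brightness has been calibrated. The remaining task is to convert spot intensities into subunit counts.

1. Hold off converting these movies. Multiplying labeled subunits by five assumes that they join scaffolds normally. This labeling essentially eliminates lipid-stimulated GTPase activity and can prevent binding, so unlabeled protein may be cutting while you undercount it.
2. Prepare soluble replacements. BODIPY-FL iodoacetamide can retain stimulation but may promote aggregation. Monomeric EGFP impairs either terminus. Experience varies between labs, so verify your own candidates.
3. Measure each probe alone, beside wild type, so nothing covers for it. Use malachite green with 1 µM protein and 1 mM GTP at 37 °C, with and without liposomes (100 µM lipid, 25% cardiolipin). Reject a with-to-without rate ratio near one. Inspect absolute rates, since both can fall together.
4. Incubate the probe alone on tubes for ten minutes and wash, because counting requires a probe that binds.
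5. Film again with a passing probe. One option is 0.5 µM C-terminal fusion plus 0.5 µM unlabeled Drp1. Compare cutting with wild type at matched radii to detect interference.
6. Recalibrate, then divide spot intensity by single-probe brightness and labeled fraction. Report an estimate, since incorporation may remain unequal.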